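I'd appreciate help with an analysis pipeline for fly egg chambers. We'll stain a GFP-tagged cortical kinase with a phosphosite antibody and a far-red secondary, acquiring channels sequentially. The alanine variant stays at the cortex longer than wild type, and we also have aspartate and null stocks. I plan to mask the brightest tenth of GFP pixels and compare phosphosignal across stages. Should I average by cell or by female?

Bleed-through is what most people would query, but well-separated dyes imaged sequentially make it unlikely.

Average by female, but first reconsider the mask, which uses total abundance to decide where a modified minority will be measured. Wherever modification is coupled to relocation, selecting the richest region can systematically exclude the molecules of interest.

Your brightest pixels will be cortical, and the persistent alanine variant suggests that phosphorylated kinase leaves the cortex. You could obtain a flat, near-background curve and conclude that phosphorylation never changes with stage.

A phosphosite antibody can leave the main wild-type pool blank, probably because the phosphorylated form is a transient population elsewhere that shows up only when held in place. An aspartate version may nevertheless stain the main pool, as phosphatases have nothing to remove. This comes from limited work in plants, so for flies it needs a pilot.

Draw separate cortical and interior masks from an independent cell outline, and record intensity and GFP colocalisation in each. Blot the variants alongside phosphatase-treated wild type. If the mimic is specifically recognised, its cortical staining would argue against poor penetration. Then find a treatment that demonstrably retains GFP inside the cells, without assuming that brefeldin A will. Apply it to wild type and to nulls lacking any epitope-sharing relatives, with untreated samples alongside. Fix your masks and thresholds only after seeing whether wild type alone gains internal signal, remembering that the treatment could itself induce phosphorylation.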